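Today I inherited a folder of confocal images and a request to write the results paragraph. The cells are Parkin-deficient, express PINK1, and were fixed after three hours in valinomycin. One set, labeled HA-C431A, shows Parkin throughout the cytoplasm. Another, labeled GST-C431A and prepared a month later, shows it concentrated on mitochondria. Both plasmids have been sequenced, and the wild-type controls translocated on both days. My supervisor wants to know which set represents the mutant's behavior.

I think both sets are real, because GST is a dimer and HA does not self-associate. Without ubiquitination feedback, the mutant has few phospho-ubiquitin sites to bind, but pairing probably delivers more protein to each and may strengthen attachment. The wild-type controls could never reveal this. I will repeat all four constructs together with vehicle controls, adding GST-C431A/A320R, which should lose recruitment by losing phospho-ubiquitin binding. The HA result will answer whether recruitment needs catalysis. I will report the GST result as rescue by the tag, an effect we could later exploit to trap E2s.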